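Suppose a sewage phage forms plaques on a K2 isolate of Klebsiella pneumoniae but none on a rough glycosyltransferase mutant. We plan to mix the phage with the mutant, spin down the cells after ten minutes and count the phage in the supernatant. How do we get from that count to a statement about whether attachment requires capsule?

Add at least one different capsule mutant. The reason follows from what the count measures. The adsorbed fraction is A = 1 − P/C, where P is the supernatant titer and C is that of a cell-free control. Under simple first-order binding, A = 1 − exp(−kNt), for cell density N and time t.

The constant k reflects whatever remains on the surface, which roughness cannot tell you. With strain K7 and phage GH-K3, equally rough mutants differ about tenfold in adsorption, and ΔwcaJ retains large polysaccharide and captures most phage in an hour. Findings vary between labs, so measure this for your isolate.

Next, a small k needs a long t to show itself. Read at both 10 and 60 minutes, using 2 × 10⁹ CFU/ml and 100 cells per phage at 37°C. Sample the wild type before its burst.

Finally, k does not identify the bound molecule. Compare each binder's polysaccharide with the parent's on an alcian blue gel.

Conclude capsule dependence if only the parent binds. Reserve capsule independence for binding to cells chemically shown to have none.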